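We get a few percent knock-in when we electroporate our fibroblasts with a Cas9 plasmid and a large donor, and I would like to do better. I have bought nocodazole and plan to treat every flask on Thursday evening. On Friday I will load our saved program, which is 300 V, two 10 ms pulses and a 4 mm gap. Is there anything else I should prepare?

Leave most of those flasks untreated. Thursday's dose would buy you little editing and could make Friday's pulse lethal to most cells, because arrested fibroblasts withstand much less than growing ones.

My first choice is to give the drug during electroporation. Combine two million cells, 20 µg plasmid and 7 µl of 2.5 mg/ml nocodazole in Opti-MEM to 250 µl. Run your saved program, seed into ordinary medium and replace it 15–18 hours later. A gain of around fourfold is possible, although it is known from just one reporter setup and not every lab sees a benefit. Run a cuvette with 7 µl DMSO to find out whether you do.

For any flask you pretreat, use 0.7 µg/ml for 15 hours and drop to 250 V. Bracket that with 225 and 300 V. On Saturday, divide live counts by those from a matching pretreated, unpulsed dish, and favor the voltage producing the most viable transfected cells.

Read out editing after roughly ten days, with PCR and sequencing at both ends of the insert.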